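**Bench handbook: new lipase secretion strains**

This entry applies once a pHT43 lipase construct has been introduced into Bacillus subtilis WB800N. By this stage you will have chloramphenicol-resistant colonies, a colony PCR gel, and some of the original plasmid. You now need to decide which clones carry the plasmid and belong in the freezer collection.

1. Restreak candidates and include untransformed WB800N throughout. Its chromosome contains pBR322-derived DNA (bla, ColE1, partial tetA, and disrupted cat), so backbone PCR is positive regardless.
2. Treat cells with 1 mg/mL lysozyme for 30 minutes at 37 °C to weaken their walls, then miniprep.
3. Run uncut and digested samples beside the original plasmid, because chromosomal recombination can yield resistant, insert-positive clones without free plasmid.
4. Bank only clones showing free plasmid and every expected fragment. Both must be absent from the host lanes to exclude background.

Where possible, use KO7, which lacks these remnants.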